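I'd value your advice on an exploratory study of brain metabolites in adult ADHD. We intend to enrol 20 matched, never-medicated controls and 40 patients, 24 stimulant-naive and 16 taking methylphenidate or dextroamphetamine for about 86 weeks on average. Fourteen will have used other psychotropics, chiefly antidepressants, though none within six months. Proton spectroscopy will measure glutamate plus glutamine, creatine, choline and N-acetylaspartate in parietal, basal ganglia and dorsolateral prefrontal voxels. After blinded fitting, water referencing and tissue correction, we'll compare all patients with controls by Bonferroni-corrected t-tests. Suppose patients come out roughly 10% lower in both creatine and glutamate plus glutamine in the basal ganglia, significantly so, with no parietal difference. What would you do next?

If this finding were wrongly attributed to ADHD, pooling would be the obvious step to revisit, because blinding, tissue correction and Bonferroni adjustment cannot detect a drug effect. Yet for 16 treated patients to produce a 10% deficit across all 40, their concentrations would have to be about 25% low. That is implausibly large for therapeutic stimulants, particularly for creatine. The 14 with previous psychotropic exposure would need a deficit near 29%, persisting at least six months after withdrawal, which is less plausible still. Medication could modify the effect but is unlikely to create it.

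A biased water reference could also lower both measurements together. It would need to be about 11% higher specifically in patients' basal ganglia, which is unlikely after tissue correction, and it would lower choline and N-acetylaspartate too.

The next step is to use the existing data to compare the 24 stimulant-naive patients with controls and treated patients, repeat without previous psychotropic users, and inspect the other two metabolites. Effect sizes matter most here, since smaller subgroups may lose significance. The deficit will most likely persist in naive patients, supporting a regional association with ADHD that merits confirmation in an untreated cohort.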